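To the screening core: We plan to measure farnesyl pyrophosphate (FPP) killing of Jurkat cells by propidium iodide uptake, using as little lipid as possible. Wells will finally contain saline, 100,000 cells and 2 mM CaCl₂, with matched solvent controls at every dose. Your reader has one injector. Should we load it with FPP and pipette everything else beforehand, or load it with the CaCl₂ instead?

Reply: People usually ask about solvent toxicity, but your matched controls cover that. Your choice decides whether a scarce reagent meets its target first, or an ion that can take it out of solution. Material that precipitates on arrival is probably unavailable, even when that ion is essential to the response.

Calcium is both required for FPP killing and able to precipitate FPP. Injecting lipid into calcium could therefore inflate the dose you need and drain your supply. In P815 cells, the threshold is 30–60 µg/mL in calcium-containing Tyrode's buffer, but 9–12 in saline with calcium delayed. Order is the likely explanation, though unproven.

Put the CaCl₂ in the injector. Plate washed cells in 80 µL of calcium-free saline with dye, add 20 µL of 5× FPP, and allow every well 10 minutes. We'll then inject 2 µL of 100 mM CaCl₂, mix, and read for an hour. Since Jurkat cells may behave differently, use your first plate to titrate 6–60 µg/mL in both orders in the same saline.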